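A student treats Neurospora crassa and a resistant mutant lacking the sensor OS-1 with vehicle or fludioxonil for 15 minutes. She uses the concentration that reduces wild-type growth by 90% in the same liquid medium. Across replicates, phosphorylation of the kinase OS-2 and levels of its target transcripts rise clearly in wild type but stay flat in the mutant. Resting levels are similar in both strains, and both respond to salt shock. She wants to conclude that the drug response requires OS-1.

**1. What is her dose divided by the wild-type IC90, and why does that come first?**

The IC90 is the concentration that inhibits growth by 90%, so her ratio is 1. The ratio matters because a drug given far above its growth-inhibiting concentration can reach a pathway without the usual sensor. A resistant mutant may then respond, making the sensor look less important than it is. Someone working at such an excess should compare vehicle with about 1, 10 and 100 times the IC90, and judge dependence at the lowest doses that clearly activate wild type. Her dose involves no such excess, and it was established in the medium she used for signaling. She can read the comparison directly.

**2. How should she work through her data?**

She first confirms that treated wild type rises above its vehicle control, in both phosphorylation and transcripts. It does, so the treatment was sufficient. Next she compares the treated mutant with its own vehicle control and finds no rise. She then compares the mutant with untreated wild type, since a high resting signal could hide an increase. The baselines match. After that she checks that another stimulus can activate the mutant's pathway, which the salt shock shows. Finally, she reports growth resistance as a separate measurement, because growth and acute signaling do not reliably predict each other. Downstream deletions would help to locate a bypass, but she has no residual response to trace.

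**3. What can she conclude?**

Her reading is right, and it needs no further doses. Activation of OS-2 and its targets by fludioxonil requires OS-1 under these conditions. She should state the concentration, its relation to the IC90, the culture age, the medium and the exposure time, because the conclusion applies to the conditions she tested.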